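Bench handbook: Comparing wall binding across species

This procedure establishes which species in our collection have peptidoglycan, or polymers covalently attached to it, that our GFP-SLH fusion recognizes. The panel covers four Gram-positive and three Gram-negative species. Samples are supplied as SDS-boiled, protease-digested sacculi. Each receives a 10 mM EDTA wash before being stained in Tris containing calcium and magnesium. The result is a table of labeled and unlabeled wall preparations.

EDTA can cause false negatives on whole cells by disrupting an outer membrane or S-layer that carries the ligand, which is why whole-cell surveys need untreated partners. Purified sacculi have already lost those layers, and EDTA does not cut covalently attached wall polymers. Proceed with one uniformly washed series.

1. Give all preparations the EDTA wash, then rinse them thoroughly in staining buffer. Rinsing removes the chelator and restores divalent cations.
2. Incubate similar amounts of each with the same probe concentration, and wash twice. Matching the handling makes the slides comparable.
3. Include sacculi from the domain's native host, because their labeling shows that the probe is active.
4. Run GFP alone and a mutant known to have lost host binding. These reveal nonspecific sticking.
5. Locate the sacculi independently of GFP, for example with a general wall stain, so that an empty field is never scored as negative.
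6. Enter dark preparations as "no detectable binding to purified walls of this strain." That wording matches the material tested and answers the question asked.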